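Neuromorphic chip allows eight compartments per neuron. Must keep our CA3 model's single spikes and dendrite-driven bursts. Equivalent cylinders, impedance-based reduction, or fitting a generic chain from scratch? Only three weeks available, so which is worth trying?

I'd fit a chain, starting from the Pinsky-Rinzel CA3 model, which already gives single spikes and dendrite-driven bursts with two compartments.

1. In week one, get it running under the chip's timestep, precision and channel constraints. Add compartments as needed to match your model's input and transfer impedances.
2. In week two, fit coupling, calcium decay, and calcium and potassium conductances to spikes per burst, intervals and the transition between firing modes.
3. In week three, test unfitted somatic and dendritic inputs on the hardware.

Impedance-based reduction is better if synapse location matters or you must retain your own channels, though bursts will probably need retuning. I'd skip plain equivalent cylinders, which can shorten the tree and lose the electrical separation that bursting needs. If either firing mode vanishes, first sweep the coupling conductance in both directions, since the dendrite can be electrically too close or too far.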